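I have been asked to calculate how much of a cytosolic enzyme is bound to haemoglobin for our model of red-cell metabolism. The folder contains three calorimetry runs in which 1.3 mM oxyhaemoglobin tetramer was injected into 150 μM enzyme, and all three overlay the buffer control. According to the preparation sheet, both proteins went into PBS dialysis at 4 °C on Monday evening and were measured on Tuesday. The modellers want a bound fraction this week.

Ordinarily I would enter zero, but that assumes the proteins survived Monday night. Oxyhaemoglobin this concentrated, with no reductant, can lose even low-micromolar binding in the cold, probably through oxidative damage. I will request new proteins dialysed with fresh 1 mM β-mercaptoethanol and a repeat titration with its dialysate blank. A quicker option is injecting 600–800 μM enzyme into 20–40 μM haemoglobin straight after gel-filtering both, subtracting enzyme dilution heats. The explanation is tentative, so I want a known binder tested on both haemoglobin batches. Until then, the bound fraction stays undetermined.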